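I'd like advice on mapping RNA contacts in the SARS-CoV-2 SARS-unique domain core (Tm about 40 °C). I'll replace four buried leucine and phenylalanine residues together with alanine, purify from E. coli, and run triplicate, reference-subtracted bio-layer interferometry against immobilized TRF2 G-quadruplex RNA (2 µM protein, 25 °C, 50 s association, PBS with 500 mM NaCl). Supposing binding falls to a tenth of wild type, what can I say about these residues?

I'm starting from what makes alanine scanning informative. It works best for single, exposed side chains on a stable protein, where trimming one removes a contact and leaves the fold intact. Here the residues are buried, four change at once, and the domain melts only about 15 °C above the assay temperature.

How much stability can I afford to lose? For a domain like this, I'd roughly estimate a margin of 2 to 4 kcal/mol at 25 °C. Each buried leucine or phenylalanine changed to alanine typically costs roughly 2 to 4 kcal/mol, so four could cost 8 or more. Even if the effects are less than additive and the high salt helps a little, that should exhaust the margin. I'd expect the affected region to be largely unfolded or misfolded, and possibly aggregated. Recovering soluble protein from E. coli wouldn't rule that out, and reference subtraction can't tell me how much of the nominal 2 µM is folded.

Could these side chains still touch RNA? Phenylalanine can stack on a G-quartet, but a buried one would first have to emerge through a rearrangement. That is much less likely than its simply holding the core together. I also wouldn't translate a tenth of the signal into tenfold weaker affinity, since one concentration at 50 s mixes association rate, affinity and active protein fraction.

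So I could say that the quadruple substitution impairs binding, most likely by disrupting the fold, but I couldn't identify any of these residues as RNA contacts. I'd compare mutant and wild type by circular dichroism, thermal melting and size exclusion, matching the assay salt where feasible. To map contacts, I'd switch to single substitutions of exposed basic or aromatic residues, keep those that remain folded at 25 °C, and measure binding over a concentration series.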